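When does a correction create a finding?

Yeast researchers map protein binding by attaching a DNA-cutting enzyme to the protein and dividing its cuts by those of free enzyme. A mutation that boosts the free enzyme makes unchanged binding appear lost.

Splicing analysts subtract a gene's log expression change from each exon's. If their algorithm exaggerates the gene's change, ordinary exons in rising genes appear skipped. Both times, movement in the baseline gets credited to the subject.

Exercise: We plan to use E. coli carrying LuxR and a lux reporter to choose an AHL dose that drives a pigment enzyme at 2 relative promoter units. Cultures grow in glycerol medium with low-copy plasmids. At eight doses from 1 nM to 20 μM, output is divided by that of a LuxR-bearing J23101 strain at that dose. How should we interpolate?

Solution: Examine the baseline before fitting. J23101, like the free enzyme or the gene estimate, is trusted to contribute nothing of its own. Those baselines overshoot, whereas this one can fall, so the curve would read high and the chosen dose would deliver too little enzyme.

LuxR and AHL together can repress J23101, modestly from 10 nM and by roughly four-fifths at 20 μM, though the size needs measuring locally. Give the reference solvent only. Calculate (dF/dt)/OD, fluorescence gain per unit optical density, during exponential growth, and divide all eight doses by that one reference rate. Use dosed references only to diagnose repression, and interpolate on the fixed-denominator curve.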